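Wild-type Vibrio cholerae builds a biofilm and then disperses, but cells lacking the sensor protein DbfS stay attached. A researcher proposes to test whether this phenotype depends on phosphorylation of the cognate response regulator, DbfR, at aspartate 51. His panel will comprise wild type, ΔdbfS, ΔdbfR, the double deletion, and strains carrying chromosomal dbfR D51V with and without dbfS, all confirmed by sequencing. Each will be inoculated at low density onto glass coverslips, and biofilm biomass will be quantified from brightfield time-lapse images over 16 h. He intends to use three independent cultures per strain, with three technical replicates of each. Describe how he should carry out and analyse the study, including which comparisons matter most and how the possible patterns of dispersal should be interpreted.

Brightfield measures light lost to cells in the optical path, so a low final signal could mean dispersal, poor growth or failure to attach. A strain that never built a biofilm could therefore pass for a rescue. Your time course resolves this, since real dispersal shows a rise followed by a fall. Segmenting attached clusters against the local background will keep released cells from masking that fall.

D51V could also destabilise DbfR and mimic a deletion for the wrong reason. It would have to remove much of the protein, whereas receiver domains generally tolerate replacement of the phosphoacceptor and remain folded. I consider this unlikely, and a blot comparing D51V with wild-type DbfR in the ΔdbfS background would be useful support.

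Have him inoculate all six strains at matched low density in the same medium, image about every 30 minutes with fixed temperature and illumination, and apply one threshold throughout. For each curve, he should extract peak biomass, time to peak and the fraction of the peak remaining at 16 h. He should average technical replicates within cultures and test whether the effect of deleting dbfS depends on the dbfR allele.

Once wild type and ΔdbfS reproduce their phenotypes, the key comparisons are ΔdbfS against ΔdbfS dbfR D51V and against the double deletion. If both regain dispersal, which I expect, persistence requires DbfR and Asp51, supporting a model in which phospho-DbfR maintains attachment and DbfS opposes it. The single dbfR mutants should then disperse much like wild type. If phosphorylation were irrelevant, ΔdbfS D51V should stay attached while the double deletion disperses. If neither disperses, DbfS acts through something else, and if the single dbfR mutants also stay attached, DbfR may instead be needed for dispersal. Partial rescue by D51V alongside full rescue by deletion would suggest some phosphorylation-independent activity. The panel is sound as planned.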